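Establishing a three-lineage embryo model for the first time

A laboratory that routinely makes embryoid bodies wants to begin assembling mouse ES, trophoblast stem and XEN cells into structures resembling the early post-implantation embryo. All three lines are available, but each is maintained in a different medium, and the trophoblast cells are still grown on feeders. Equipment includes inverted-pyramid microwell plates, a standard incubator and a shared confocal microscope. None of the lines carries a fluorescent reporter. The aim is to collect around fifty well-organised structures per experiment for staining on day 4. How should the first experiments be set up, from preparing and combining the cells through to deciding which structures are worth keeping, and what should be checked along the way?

I would start with a small ratio pilot in the microwells. Grow ES cells in 2i/LIF, TS cells with FGF4 and heparin, and XEN cells in their usual medium. Check for mycoplasma and stain for Oct4, Cdx2 and Gata6 respectively, since differentiated TS cells are a common cause of failure.

Dissociate subconfluent cultures to single cells, removing feeders by two 20-minute platings on gelatin. Treat the microwells with anti-adherence solution and spin out bubbles. For 1,200 microwells, combine about 7,000 ES, 19,000 TS and 5,500 XEN cells, also trying half and 1.5 times the TS number. Keep XEN scarce, because it binds ES more strongly than TS does and an excess can shut TS out. This may not hold for every line, so compare a double-XEN well. Spin at 100 g for three minutes in published ETX medium, without 2i/LIF, adding ROCK inhibitor for the first day only. Feed daily and slowly, because aggregates jump between microwells.

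Expect compact aggregates on day 1 and distinct compartments by days 2 to 3. A brief CellTracker label in a spare well shows early sorting without reporters. Partial XEN coverage on day 1 is normal, while a closed shell around ES alone suggests too much.

On day 4, use a wide-bore tip to pick elongated structures with two abutting compartments, a thin outer layer around both and a cavity. Fix in 4% paraformaldehyde for 20 minutes and stain for Oct4, Tfap2c, Gata4 and F-actin, including an unselected sample to measure true yield. Budget for only a few percent initially, so seed three wells per condition and pick about eighty to keep fifty.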